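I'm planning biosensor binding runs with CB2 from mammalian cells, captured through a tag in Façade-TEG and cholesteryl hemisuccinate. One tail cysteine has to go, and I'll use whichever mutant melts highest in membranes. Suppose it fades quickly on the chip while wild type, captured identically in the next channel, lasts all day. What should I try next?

Best answer: Most people would blame the chip surface, but your wild type would be tolerating the same one. I'd look at the fact that you choose under one condition and work under another. A protein can depend on different contacts in each, so the order of merit needn't survive the move.

For CB2, the move from bilayer to micelle can reverse it. Removing the palmitoylation site costs nothing visible in membranes but badly weakens purified receptor, perhaps by freeing its tail. Your winner may be that mutant, while one of your rejects could be nearly as good as wild type after purification.

So don't just try the runner-up. Purify a little of every functional candidate, plus wild type, into your running buffer with equal ligand and cholesteryl hemisuccinate. Follow the loss of G protein activation at around 40–42 °C and choose on that. Also send unreduced, unalkylated digests for tandem mass spectrometry, find the cysteine carrying an extra 238.23 Da, and leave it in your construct.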